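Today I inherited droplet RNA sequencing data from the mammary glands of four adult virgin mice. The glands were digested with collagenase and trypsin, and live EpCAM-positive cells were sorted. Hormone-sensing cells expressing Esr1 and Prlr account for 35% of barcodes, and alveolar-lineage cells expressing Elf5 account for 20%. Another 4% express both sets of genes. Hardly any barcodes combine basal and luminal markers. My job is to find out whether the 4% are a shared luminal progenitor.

A barcode from digested epithelium can represent two neighbors that never came apart. Tight junctions can withstand digestion and sorting, giving estimated doublet rates near 30%, and the loading table counts none of those pairs. The scarcity of basal-luminal barcodes does not reassure me, because the tight junctions run between luminal cells.

The implied overall rate is the mixed fraction divided by twice the product of the parent fractions: 0.04 / (2 × 0.35 × 0.20), or about 29%. Attachment could explain that. The formula runs high with preferential pairing or a large mixed cluster, and an extreme value would send me to check digestion, ambient RNA, and whether real cells are included.

I will cluster each mouse separately, before any integration, and score cell cycle so that I keep dividing cells marked by Mki67.

My central test will be a synthetic doublet. I will compute mean normalized expression for each luminal parent, average the two profiles, and correlate the result with the mixed cluster's mean. A match means at least 0.99, with each parent alone fitting less well.

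I also need to see whether the cluster exceeds both parents in UMIs and genes, lacks distinguishing markers, and collects the DoubletFinder calls. I will start at a 20% expected rate with pN = 0.25, sweeping pK for each mouse.

If it meets all four criteria, I will remove it and record it as putative doublets. Singlet-level counts or unique markers would mean keeping it. Then I will merge the cleaned mice and repeat at 10% for rarer doublet clusters.

I should also check datasets prepared with other digestions, remembering that tracing supports separately maintained adult luminal lineages. My thresholds are only practical choices, so a few true intermediates could still be hidden here. I will not propose one unless stained sections show both programs within a single cell.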